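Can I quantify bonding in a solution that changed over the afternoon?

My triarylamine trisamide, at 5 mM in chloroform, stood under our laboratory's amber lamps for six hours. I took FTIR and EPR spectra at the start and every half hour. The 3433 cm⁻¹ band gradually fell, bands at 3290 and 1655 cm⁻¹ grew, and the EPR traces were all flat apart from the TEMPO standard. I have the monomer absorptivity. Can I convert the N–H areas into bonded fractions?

Your flat EPR traces are the useful detail, because they show that radicals did not accumulate while the infrared spectrum changed. You can use the standard conversion.

Triarylamine amides in chloroform become harder to interpret when light oxidises them. Even a few percent of radical cations can then drain the free N–H band out of proportion to their number, with new absorption near 3200 and 1566 cm⁻¹. The conversion gives only a ceiling in that case. Your sample stayed unoxidised, and its growing bands sit where normal hydrogen-bonded stacks absorb.

For each time point, take α = 1 − A/(cℓε). Here A is the integrated free N–H absorbance, c is 5 mM, ℓ is your path length, and ε is the integrated absorptivity per mole of fully dissociated molecules. Keep the units consistent.

Plot α against time, and report the final value minus the initial value as the estimated increase in bonding on standing. Slow assembly is unsurprising at this concentration, since freshly made solutions can be metastable and need no light to aggregate.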